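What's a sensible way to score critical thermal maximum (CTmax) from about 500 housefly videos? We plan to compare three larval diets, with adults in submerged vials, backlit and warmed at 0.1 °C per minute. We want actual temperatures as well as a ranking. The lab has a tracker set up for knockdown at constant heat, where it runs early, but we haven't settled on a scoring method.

Best answer: Be careful about assuming that an instrument's known bias travels with it. Whenever you time the end of something by thresholding a signal, faint events get dropped and occasional noise gets through. These pull in opposite directions, and the recording conditions decide which pulls harder.

Your tracker presumably drops twitches at constant heat. Over hours of warming, bubbles and debris after coma probably take over, so all three diets could appear to give hardier flies than they do.

With the static threshold, treat overestimated CTmax as the likelier error despite those early knockdowns. Evidence is limited to one setup, so determine the direction afresh for your ramp. Get a new threshold from dead flies filmed over the full range. Subtract it from activity summed in roughly 15-second bins, zero the negatives, and inspect endpoints well after the collapse. Also record the last crossing of the vial's midline, noting how many flies never cross. Then hand-score some flies from every diet, and test whether automated minus manual values differ from zero or among diets.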